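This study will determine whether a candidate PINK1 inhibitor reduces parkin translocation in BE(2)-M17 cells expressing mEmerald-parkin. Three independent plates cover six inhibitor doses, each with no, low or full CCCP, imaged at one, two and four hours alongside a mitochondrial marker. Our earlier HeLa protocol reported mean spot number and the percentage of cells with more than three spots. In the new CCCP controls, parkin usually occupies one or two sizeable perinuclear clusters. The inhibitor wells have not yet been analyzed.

On the basis of control morphology, we designate two primary endpoints before examining inhibitor wells: summed cluster area per cell, and mean cluster fluorescence divided by the same cell's mean cytoplasmic fluorescence outside clusters.

The HeLa scores are poorly suited to these cells. Partial inhibition can leave the same number of smaller, dimmer clusters, however well spot number detects CCCP itself. The three-spot cutoff would also classify most true responders as negative.

Size filters will be widened to include entire clusters. Where none is detected, area will be zero and the ratio missing, and we will report the share of such cells.

At each time, control separation will be calculated as (median₁ − median₂)/√(MAD₁² + MAD₂²), comparing full with no CCCP, where MAD is 1.4826 times the median absolute deviation across wells. Because evidence for these endpoints covers few lines, we will also verify that low CCCP falls between those controls.

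Dose responses for area, ratio and number will be presented with plate as the replicate. A fall in both primary endpoints will be read as reduced translocation at that time, after checking cell loss and mitochondrial clustering. Recovery by four hours would suggest a delay.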